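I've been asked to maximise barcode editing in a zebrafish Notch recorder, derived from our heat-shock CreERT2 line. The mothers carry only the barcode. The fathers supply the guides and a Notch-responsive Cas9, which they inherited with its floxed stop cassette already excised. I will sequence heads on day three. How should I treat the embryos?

Maternally deposited Cas9 might edit too early, but these mothers have none to deposit. The line's ancestry makes me think instead about incomplete switching. If each cell must be enabled separately, those passed over look unresponsive and depress the total. With the stop cassette intact, one heat shock edits only about a fifth of barcodes, probably because CreERT2 is available so briefly, and high editing takes an early shock plus 16 pulses in 4-hydroxytamoxifen.

That problem requires a cassette still waiting to be removed. Mine was lost before fertilisation, so every cell of a carrier embryo inherits the unlocked gene. There is nothing for Cre to do, and no pulse schedule could unlock more cells.

I'll set up the ordinary cross and raise the embryos at 28.5°C, without heat or drug. On day three I'll identify those carrying all the components, amplify barcodes from their heads and sequence them.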